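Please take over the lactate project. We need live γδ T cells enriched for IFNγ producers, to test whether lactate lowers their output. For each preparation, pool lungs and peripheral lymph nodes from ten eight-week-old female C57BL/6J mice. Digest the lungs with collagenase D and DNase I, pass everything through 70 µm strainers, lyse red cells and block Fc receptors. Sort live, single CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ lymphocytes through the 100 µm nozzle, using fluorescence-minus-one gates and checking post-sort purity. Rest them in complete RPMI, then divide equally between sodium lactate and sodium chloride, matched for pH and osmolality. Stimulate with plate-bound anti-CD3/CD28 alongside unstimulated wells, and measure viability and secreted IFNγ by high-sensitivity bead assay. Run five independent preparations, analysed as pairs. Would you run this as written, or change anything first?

My first question is whether the IFNγ producers actually reach the collection tube. C57BL/6J mice express the NK1.1 antigen, and among γδ T cells it marks a population biased towards IFNγ rather than IL-17. The gate leaves out NK1.1-negative producers, but the aim is enrichment, so that loss is acceptable. Requiring CD3 and TCRδ excludes ordinary NK cells and αβ NKT cells. Collagenase D is relatively gentle on these markers, so I do not expect digestion to hide the population.

Yield could be tight because this is a minority of an already scarce lineage. My rough estimate is thousands to a few tens of thousands of cells from ten mice, which should support small cultures read with a high-sensitivity assay. Sorting antibodies against CD3 and TCRδ could trigger or occupy the receptor, but the cells are rested, both arms share that history, and unstimulated wells will show background secretion. Pooling tissues prevents a lung-specific conclusion, although none is proposed.

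Then I think about the lactate. It enters through proton-coupled transporters, so uptake will be lower at matched pH than in acidic medium, but it still occurs. Matching pH and using sodium chloride separates its effect from those of acidity, sodium and osmolality. Serum contributes some lactate to both arms, and so few cells should add little more. Finally, secreted IFNγ could fall because cells die, particularly after strong receptor stimulation, but viability is measured alongside it. No secretion blocker traps the cytokine inside cells, and losses to plastic or receptor uptake should be small and similar between arms.

I would run this as written. I am fairly confident that the remaining risks, chiefly modest yield and some activation during sorting, would be visible in the planned measurements and are unlikely to create a false lactate effect. The paired comparison should give a fair test of whether lactate lowers IFNγ output from these NK1.1-positive γδ T cells.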